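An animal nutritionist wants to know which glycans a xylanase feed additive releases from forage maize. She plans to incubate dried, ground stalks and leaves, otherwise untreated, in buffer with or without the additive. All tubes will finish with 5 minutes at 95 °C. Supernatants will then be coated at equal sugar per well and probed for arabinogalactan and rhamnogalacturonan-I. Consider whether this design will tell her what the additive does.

The detail that stands out is that un-pretreated maize will be heated before its liquid is assayed.

**1. What does that do to her baseline?**

In enzyme-free corn stover slurries, this heating substantially reduces both soluble antibody signals. Her buffer controls are very similar material, so she should expect them to read low. With every tube heated, she would have no way to notice.

**2. Does treating the digests identically cancel the error?**

She cannot count on it, as digests might or might not lose signal to the same degree. She should run duplicates, heat half, chill half, clarify them, and compare both signals at equal sugar.

**3. What should she do if the heated digests read lower?**

She can try 5 minutes on ice, cold clarification and freezing. The xylanase remains intact and could act during plate drying, so she must add it to a clarified control just before coating and see whether either signal moves. If neither does, she should process all digests and controls by the cold route.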